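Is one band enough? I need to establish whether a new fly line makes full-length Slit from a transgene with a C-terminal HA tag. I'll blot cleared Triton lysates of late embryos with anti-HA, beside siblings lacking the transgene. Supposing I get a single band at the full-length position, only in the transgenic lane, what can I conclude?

Best answer: Cross-reaction is the obvious objection, and your blank sibling lane would answer it. You are also viewing a cleavable protein through its soluble fraction alone. Pieces that resist extraction drop out of that view, making processing seem less extensive than it is.

That could well happen here. Reports on Slit's C-terminal fragment are mixed, with no known explanation: it may show readily around 80 kDa, or hardly at all until collagenase reveals it around 40 kDa. To claim anything about cleavage from its absence, you would have to check both sizes, the N-terminal fragment and the unexamined fractions.

But your conclusion rests on a band that is present. No amount of fragment in the pellet could undo the full-length protein in the supernatant. Use your ordinary lysate and, if that band appears, report that the line makes full-length tagged Slit.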